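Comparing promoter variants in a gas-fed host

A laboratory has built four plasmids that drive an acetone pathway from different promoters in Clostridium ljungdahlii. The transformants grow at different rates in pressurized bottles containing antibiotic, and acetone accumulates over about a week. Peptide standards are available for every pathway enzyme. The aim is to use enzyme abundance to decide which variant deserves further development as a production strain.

An exponential sample measures initial promoter strength well, but a production strain may need to sustain expression much longer. Selection does not guarantee this. Plasmid-encoded enzymes can dwindle in a resistant culture, so variants that start level may finish far apart. A lone harvest therefore belongs in early stationary phase, unless the product forms only during growth.

Begin by charting density, pH and acetone for each variant. Then grow triplicates under the same antibiotic and pH regime, keeping gas plentiful. Sample each variant when it reaches its own plateau, before density falls, even if that means different days. Express each enzyme as nanograms per microgram of soluble protein, and total the values by operon and pathway.

Where funds allow, add an early exponential harvest and calculate retention = late abundance / early abundance. Values well below one reveal fading, which one harvest cannot separate from consistently weak expression. Examine poor expressers for plasmid loss or deletions.

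This approach is not well established for comparing plasmids in bottles. Verify the order against final acetone titers, and follow the titers if they differ.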